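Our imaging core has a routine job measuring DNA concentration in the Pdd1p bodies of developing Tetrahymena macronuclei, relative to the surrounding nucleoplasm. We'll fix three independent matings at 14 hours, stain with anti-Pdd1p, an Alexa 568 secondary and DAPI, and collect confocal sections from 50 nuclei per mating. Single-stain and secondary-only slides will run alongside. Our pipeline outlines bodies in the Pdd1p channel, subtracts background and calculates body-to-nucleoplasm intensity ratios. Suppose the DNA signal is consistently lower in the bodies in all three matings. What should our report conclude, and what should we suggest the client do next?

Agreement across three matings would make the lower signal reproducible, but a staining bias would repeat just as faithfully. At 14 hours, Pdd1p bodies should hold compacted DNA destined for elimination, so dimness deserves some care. Does a given amount of DNA yield the same DAPI signal inside the bodies as outside? The ratio assumes so, and neither control slide tests it. Specialized chromatin could bind the dye poorly, and might do the same to propidium iodide, so separating scarce DNA from poorly stained DNA takes a method that doesn't rely on dye binding.

Logic only raises that possibility. It took direct observation to learn that these DAPI-dim bodies stain strongly with anti-DNA antibody. That finding is qualitative and unexplained, but suggests they are actually rich in DNA.

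Report the ratio for each mating as weaker DAPI staining, and state that it establishes neither depletion nor completed elimination. Advise the client to stain spare cells with anti-Pdd1p and an antibody against double-stranded DNA, including a DNase control, and see whether the contrast reverses within the same outlines. FISH for a repeated eliminated element would show whether that DNA is present there, though it would not measure total concentration.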